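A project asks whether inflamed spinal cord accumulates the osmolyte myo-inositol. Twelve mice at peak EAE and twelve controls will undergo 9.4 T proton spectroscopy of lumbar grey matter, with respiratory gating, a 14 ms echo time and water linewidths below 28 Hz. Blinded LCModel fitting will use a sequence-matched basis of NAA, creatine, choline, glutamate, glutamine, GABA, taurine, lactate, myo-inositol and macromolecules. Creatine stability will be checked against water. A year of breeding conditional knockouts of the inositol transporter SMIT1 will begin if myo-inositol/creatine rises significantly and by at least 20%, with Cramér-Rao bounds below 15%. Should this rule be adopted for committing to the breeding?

Inflamed cord differs from healthy cord in much besides inositol, so the rule depends on which of those other changes can enter the ratio. Creatine could fall, but you are checking it against water, which should reveal a large denominator effect even though oedema makes water an imperfect reference. Gating and the linewidth limit restrain differences in spectral quality, the short echo time limits the influence of altered T2, and blinding protects the fitting.

The numerator worries me more, because your basis has no glycine. That omission is often tolerable in forebrain, but glycine is a major inhibitory transmitter in spinal grey matter and is present there at millimolar levels. Its singlet at 3.55 ppm lies among the strongest myo-inositol resonances, at about 3.52 and 3.61 ppm. At 9.4 T the nearer separation is roughly 12 Hz, well within the linewidth you allow. With nowhere else to put that signal, LCModel is likely to assign some of it to myo-inositol. Inositol's other resonances constrain the fit, but the one near 3.27 ppm overlaps taurine and choline, and the one near 4.06 ppm is weak.

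You can't count on this cancelling between groups, since interneuron injury, altered transmission and barrier leakage could all change glycine at peak EAE. A rise could inflate the apparent inositol increase, while a fall could hide a real one. I don't know the direction or whether it would be large enough to move you across the 20% threshold. Cramér-Rao bounds won't tell you, because they describe precision on the assumption that the model is right.

So I would not adopt the rule as written. Add glycine to the basis, and, because the two may remain hard to separate at these linewidths, measure myo-inositol in rapidly frozen lumbar grey matter from the same mice by a chromatographic assay that resolves it from other hexose isomers. Start breeding if that assay confirms a significant rise of at least 20%, and hold off if the rise appears only in the spectra.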